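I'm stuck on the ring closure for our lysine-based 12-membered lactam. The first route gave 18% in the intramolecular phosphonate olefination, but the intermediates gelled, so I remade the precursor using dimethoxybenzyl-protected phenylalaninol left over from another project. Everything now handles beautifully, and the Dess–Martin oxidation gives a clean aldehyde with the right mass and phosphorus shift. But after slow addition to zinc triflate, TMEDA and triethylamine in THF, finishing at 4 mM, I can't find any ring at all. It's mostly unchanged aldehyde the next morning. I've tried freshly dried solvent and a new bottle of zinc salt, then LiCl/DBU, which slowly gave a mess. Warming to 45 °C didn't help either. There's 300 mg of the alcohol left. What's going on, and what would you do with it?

My best bet is that the dimethoxybenzyl (Dmb) group is on the wrong nitrogen. Assuming it's on the phenylalaninol nitrogen, losing that NH stopped the gelling, but Dmb there can block closure altogether, probably by crowding the aldehyde. Surviving aldehyde fits that, with DBU eventually just decomposing it.

I'd remake the precursor with Dmb on the lysine ε-nitrogen, where it favours closure and may still prevent gelling. Reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (NaBH3CN, acetic acid, methanol), phosphonoacetylate, then couple plain phenylalaninol. Keep your oxidation and zinc conditions. After closure, 9:1 TFA/thioanisole at 50 °C for four hours removes Dmb and Cbz together. The fallback is to make the alkene intermolecularly and close by lactamization, though that can be poor too.

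To check the diagnosis, oxidize about 20 mg and split it. Expose one half to your zinc conditions with excess benzaldehyde, and the other with triethyl phosphonoacetate, both concentrated. If both olefinate, conformation is the problem. If only the benzaldehyde test works, your aldehyde is too hindered. If neither does, suspect acidic Dess–Martin residues and wash thoroughly with bicarbonate and thiosulfate.

Meanwhile, deprotect 30 mg of the alcohol. Use TFA in dichloromethane with triisopropylsilane if your other groups allow, watching for Cbz loss, followed by mild aqueous base to reverse any trifluoroacetylation or acyl migration. A Boc group would need reinstalling; buffered ceric ammonium nitrate may spare it, but is less predictable.

If that sample oxidizes and closes, convert the rest. Manage the gel by oxidizing dilute and adding the fresh aldehyde in THF with a little DMF. That probably only restores your 18%, so treat it as a stopgap.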